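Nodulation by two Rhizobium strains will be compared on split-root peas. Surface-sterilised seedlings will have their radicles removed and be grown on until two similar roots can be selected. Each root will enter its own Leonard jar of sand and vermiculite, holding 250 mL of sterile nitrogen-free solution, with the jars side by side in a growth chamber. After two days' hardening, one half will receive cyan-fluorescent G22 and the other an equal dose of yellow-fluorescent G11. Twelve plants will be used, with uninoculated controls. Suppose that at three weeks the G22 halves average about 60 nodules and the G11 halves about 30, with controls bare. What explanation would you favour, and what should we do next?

The two halves share a shoot, so I would first consider how independent their counts are. Early infections trigger systemic autoregulation, which suppresses later nodulation on both sides. Your strains arrive together, so neither has an imposed head start, but one that infects faster could take more of the plant's limited allowance. That could appreciably widen the gap, although it still requires a real difference between the strains. Preferential support for the better nitrogen fixer is less persuasive, because most nodules counted at three weeks were initiated before fixation became substantial, and sanctions mainly affect their subsequent growth.

I would also consider whether the labels or jars could produce the difference. Cyan and yellow proteins are very similar, so their burden is unlikely to halve nodulation, provided the constructs are otherwise matched. Unequal roots or jar positions would have to favour G22 consistently across twelve plants, which is unlikely with similar roots and random assignment. Transfer between neighbouring jars is possible, but bare controls argue against much of it, and mixing would tend to shrink the difference. Checking nodule colours will reveal it directly.

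I would therefore favour the straightforward explanation that G22 establishes nodules faster or more efficiently than G11 on this pea, with autoregulation possibly amplifying its advantage. The counts do not yet show that it fixes more nitrogen or would win in a mixed inoculum.

Next, repeat the mixed pairing alongside G22/G22, G11/G11 and each strain opposite an uninoculated half, swapping the labels in some plants. Record when nodules first appear, along with final number, nodule mass and root mass. If G11 still makes about 30 per half opposite itself, it is simply the less prolific nodulator. If it makes substantially more opposite itself than opposite G22, systemic suppression by the G22 side contributes to the gap.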